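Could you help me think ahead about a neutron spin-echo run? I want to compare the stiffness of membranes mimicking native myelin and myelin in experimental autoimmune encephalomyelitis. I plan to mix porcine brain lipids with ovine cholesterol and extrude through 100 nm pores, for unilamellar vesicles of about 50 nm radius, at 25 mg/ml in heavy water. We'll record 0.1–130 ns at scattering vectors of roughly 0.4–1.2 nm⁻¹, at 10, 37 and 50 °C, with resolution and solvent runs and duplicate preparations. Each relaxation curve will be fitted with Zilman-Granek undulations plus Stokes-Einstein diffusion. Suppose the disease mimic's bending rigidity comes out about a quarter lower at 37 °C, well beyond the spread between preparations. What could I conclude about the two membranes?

At 25 mg/ml, it is worth checking whether neighbouring vesicles contribute to your signal. The lipid occupies about 2.5% of the volume, and the vesicles with their enclosed water roughly 10%. That puts their centres around 170 nm apart, with a structure factor peak near 0.04 nm⁻¹. Your window starts ten times higher, where the structure factor should be essentially one. A quarter lower rigidity corresponds to about 15% faster undulation relaxation, and residual positional correlations are very unlikely to produce that difference between equally concentrated samples.

The diffusion term deserves more attention. At 37 °C in heavy water, a 50 nm radius gives a diffusion coefficient of roughly 0.005 nm²/ns, and a decay time near 300 ns at 0.8 nm⁻¹. Undulations for a rigidity of a few tens of kT relax on a comparable timescale, so your 130 ns window captures a useful partial decay, but the correction matters. Crowding might slow diffusion by roughly 20%, shifting both fitted rigidities in the same direction and leaving their ratio much less affected. To mimic the whole contrast, you would need an unaccounted difference in diffusion of roughly 15–25% between compositions. Identical extrusion makes that unlikely, and using each preparation's measured radius largely removes the concern. The undulation rates should also scale with the cube of the scattering vector, whereas diffusion scales with its square.

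You could reasonably conclude that the disease-mimicking bilayer is softer at 37 °C, by about a quarter in effective bending rigidity, because of its lipid composition. The ratio is firmer than the absolute values, which depend on the Zilman-Granek prefactor and the treatment of internal membrane friction. The conclusion applies to these protein-free mimics, and would not by itself identify the responsible lipid or show that softening causes demyelination.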